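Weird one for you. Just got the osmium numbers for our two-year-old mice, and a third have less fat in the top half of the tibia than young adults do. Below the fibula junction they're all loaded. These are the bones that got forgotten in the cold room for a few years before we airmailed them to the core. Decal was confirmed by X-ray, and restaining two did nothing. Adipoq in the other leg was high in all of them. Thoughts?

My best bet is that the proximal cortex ruptured and marrow escaped, which lowers proximal and total fat but spares distal fat. Long storage and flying are suspected causes, though neither is proven. Failed restaining fits, as does high Adipoq, although marrow stromal cells express it too.

Ask the core for the raw greyscale slices. With contrast set to show the faint cortex, score every bone blind to group for a split wall with missing or escaping marrow, ignoring narrow vascular canals. See whether the low bones are the ruptured ones, or share a box, storage solution or low fluid level.

If the walls are intact, I'd consider these, in order:

1. The lipid leaked or oxidised, since formalin doesn't fix triglyceride. Expect adipocyte outlines on histology where the scan shows little osmium. No restain will recover that, so measure the outlines instead, young controls included.
2. Trapped air kept the stain out. Look for marrow voids darker than the surrounding liquid, then degas in buffer under gentle vacuum (try one first, as low pressure might promote rupture) and restain.
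3. Osmium didn't penetrate the wide, fatty cavity. This leaves a bright rim around an unstained core. Cut across the shaft and try again.
4. Those mice really have less fat. At two years, lymphoma, histiocytic sarcoma or myeloid expansion can displace it. Check necropsy notes for big spleens.

If it's still unclear, section three low bones and two normal ones, or use the other legs if any fixed tissue remains. Look at an unstained section beside the H&E, since osmicated fat is already black. Missing marrow or abundant empty adipocytes point to artefact, while densely cellular marrow points to biology.

If you find ruptures, base proximal and total results on intact bones and report ruptures per group. Restaining, histology and normalising to marrow volume can't recover lost marrow, so a group with no intact bones gives only lower bounds. Good distal signal doesn't validate a bone, but you can keep distal values if that region is undamaged and reads like intact bones of the same age, sex and treatment.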